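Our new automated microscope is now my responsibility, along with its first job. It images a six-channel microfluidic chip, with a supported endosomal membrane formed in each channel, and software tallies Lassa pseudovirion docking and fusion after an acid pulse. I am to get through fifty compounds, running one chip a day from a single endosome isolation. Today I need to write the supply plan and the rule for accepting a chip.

One frozen aliquot per chip would be tidy, but endosomes taken from −80 °C can form defective membranes with normal docking and no fusion. I will keep the stock at 4 °C and fit all ten chips inside two weeks, anticipating perhaps a quarter less fusion. That allowance is untested on our chips, so I will track it from a fresh baseline.

Each chip gets a vehicle channel, which must look smooth and show fusion to pass. Its fused/docked ratio will be the reference for the other five channels.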